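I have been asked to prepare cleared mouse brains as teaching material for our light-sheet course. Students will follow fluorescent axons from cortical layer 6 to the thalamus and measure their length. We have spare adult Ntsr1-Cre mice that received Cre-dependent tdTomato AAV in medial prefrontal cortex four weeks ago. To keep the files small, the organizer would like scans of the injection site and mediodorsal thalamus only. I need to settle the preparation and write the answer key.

The injections are prefrontal, and this line earned its layer 6 reputation in primary cortex. My answer key could therefore name the wrong cells, and cropped scans could miss their axons.

Prefrontal results differ between labs. GN220 can label relatively few layer 5a neurons that densely innervate nucleus accumbens, leaving layer 6 empty. A line listed as GN209 labels mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. The evidence is thin, and whether founder line explains the difference is untested, so I need to see what our mice do.

I will look up our founder line and section one brain before clearing the rest. I will immunostain tdTomato to recover thin axons, then counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Cells between the calbindin and Ctip2 bands belong to 5a.

The scans must cover both accumbens and thalamus. If the thalamus looks empty, I will count labeled cell bodies first, since sparse labeling alone could explain that. The answer key comes last.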